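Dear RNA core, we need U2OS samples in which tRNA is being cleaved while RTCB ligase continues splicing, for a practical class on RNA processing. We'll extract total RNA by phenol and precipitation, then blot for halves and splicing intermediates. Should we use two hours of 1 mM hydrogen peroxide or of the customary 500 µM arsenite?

Losing short RNAs on columns is no concern, since you precipitate. Stressors grouped under one name can act differently, which misleads people who treat the name as the mechanism. Arsenite's cleavage withstands the antioxidant N-acetylcysteine, so we steer oxidation projects towards 100 µM menadione for two hours, whose effect it eliminates.

You, however, want cleavage with a working ligase, which is just what arsenite offers. It frees RNases from their inhibitor RNH1 without detectably impairing RTCB. Peroxide only impairs RTCB, and menadione does both. Laboratories' results are mixed, so check your planned blots for modest halves with no build-up of splicing intermediates. Use arsenite at your usual dose and time.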